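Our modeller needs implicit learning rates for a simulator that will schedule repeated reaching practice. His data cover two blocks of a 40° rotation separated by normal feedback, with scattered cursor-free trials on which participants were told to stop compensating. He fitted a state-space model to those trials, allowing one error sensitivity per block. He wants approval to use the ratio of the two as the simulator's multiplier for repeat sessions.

That ratio is not ready to use, because it may encode remembered strategy. If a fraction λ of aiming survives the instruction to stop, then between blocks Δprobe ≈ Δimplicit + λ × Δaim. Returning learners recall their aim almost immediately. With 20° more early aiming, 15% leakage would add 3°, which the model would absorb as higher error sensitivity. These trials alone cannot identify λ.

He should fit data that require no switching. One option is to collect intended aim before every reach in both blocks and model hand angle minus that aim. A cleaner one is to clamp the cursor 15° off target, explain that its direction is independent of the hand, and have people ignore it. Either way, he should verify each fit against about ten closing no-feedback cycles aimed at the target.

Washout must be complete, since leftover adaptation also resembles savings. However, washout feedback dampens subsequent adaptation, so he needs a first-exposure control with matched normal-feedback practice. Otherwise, a multiplier below one could blame repetition for an effect of the intervening practice.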